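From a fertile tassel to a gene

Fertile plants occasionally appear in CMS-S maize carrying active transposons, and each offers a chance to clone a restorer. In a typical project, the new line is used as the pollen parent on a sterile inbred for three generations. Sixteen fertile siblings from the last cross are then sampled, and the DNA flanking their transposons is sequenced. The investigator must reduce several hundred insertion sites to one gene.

Set the filter to accept insertions missing from a few fertile plants. Loss of function at many loci restores CMS-S pollen, and since only restored pollen works, every cross selects for fresh mutations. Some fertile siblings may owe nothing to the original restorer. Requiring an insertion in all of them can discard the right gene at any sequencing depth.

1. Calculate the allowance. With n plants and an independent exception rate e, a strict filter fails with probability 1 − (1 − e)^n, or about 56% for sixteen plants at e = 0.05. Choose the smallest k for which the binomial probability of at most k exceptions exceeds about 95%. Here k is two, so require fourteen of sixteen. The true rate is uncertain, and you should revise it as genotypes accumulate.

2. Lay the absences on the pedigree if you add other relatives. A new restorer is inherited, so a whole branch lacking an insertion counts as one possible event. Rank candidates by concordance, keeping near misses alongside perfect matches.

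3. Genotype larger families, confirm noncarriers by PCR, and test them for allelism. Many restorers are homozygous seed-lethal. For these, crossing two CMS-S heterozygotes gives about half defective kernels if the mutations are allelic and normal kernels otherwise. An allelic noncarrier counts against the candidate, but a nonallelic one does not. Restorers without a seed phenotype cannot be tested this way.

4. Separate linked candidates, which can travel together even when tens of megabases apart. Pollinate a carrier with a normal-cytoplasm nonrestorer, identify recombinants, and see which insertion stays with roughly 50% starch-filled pollen.

5. Confirm the gene with independent alleles that restore fertility and fail to complement the seed defect. A 5′ untranslated region insertion without a phenotype settles nothing, because the gene may still work.

Tolerating absences is less justified in systems where new mutations seldom mimic the trait or the cross does not select for them.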